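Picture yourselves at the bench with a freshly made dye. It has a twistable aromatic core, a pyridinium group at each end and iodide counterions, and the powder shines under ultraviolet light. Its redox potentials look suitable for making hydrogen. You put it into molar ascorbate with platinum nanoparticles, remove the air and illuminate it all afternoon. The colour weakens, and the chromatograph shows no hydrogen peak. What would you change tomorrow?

Most people would add more donor, expecting extra salt to help the dye aggregate too. Yet ascorbate can dissolve it, and loose molecules waste their excitation in motion. Which anion you supply can outweigh how much. Titrate charge-diffuse iodide into that same mixture until fluorescence yield rises to a plateau, confirm particles by microscopy, and illuminate beside a control given water. Try around 25 mM; platinum still works. Use the quickly formed particles, since annealing may cut activity tenfold. Those figures come from one dye family, so check yours.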